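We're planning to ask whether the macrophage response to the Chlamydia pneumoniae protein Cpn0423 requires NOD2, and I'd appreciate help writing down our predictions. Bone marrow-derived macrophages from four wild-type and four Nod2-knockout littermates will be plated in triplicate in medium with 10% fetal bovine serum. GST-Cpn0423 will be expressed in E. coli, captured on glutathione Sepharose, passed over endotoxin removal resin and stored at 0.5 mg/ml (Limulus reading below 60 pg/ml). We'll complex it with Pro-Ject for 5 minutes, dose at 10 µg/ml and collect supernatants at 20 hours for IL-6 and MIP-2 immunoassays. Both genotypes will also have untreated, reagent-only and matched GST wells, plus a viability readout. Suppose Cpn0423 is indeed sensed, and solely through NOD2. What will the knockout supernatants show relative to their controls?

If NOD2 is the only sensor, knockout cells cannot respond to Cpn0423, so any extra cytokine would have to come from something delivered with it. Residual endotoxin is the natural suspect because these cells still have TLR4. However, going from 0.5 mg/ml to 10 µg/ml is a 50-fold dilution, which leaves less than 1.2 pg/ml in the well. That is too little to drive appreciable IL-6 or MIP-2 from these macrophages, even with serum present. Any small effect of Pro-Ject or the tag will also appear in your reagent-only and GST wells.

Provided viability is comparable, wild-type cells should therefore release both cytokines well above their controls, confirming that the preparation was active and delivered. Knockout supernatants should show IL-6 and MIP-2 at background, indistinguishable across the four mice from their own GST and reagent-only controls, and at or only slightly above untreated levels.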